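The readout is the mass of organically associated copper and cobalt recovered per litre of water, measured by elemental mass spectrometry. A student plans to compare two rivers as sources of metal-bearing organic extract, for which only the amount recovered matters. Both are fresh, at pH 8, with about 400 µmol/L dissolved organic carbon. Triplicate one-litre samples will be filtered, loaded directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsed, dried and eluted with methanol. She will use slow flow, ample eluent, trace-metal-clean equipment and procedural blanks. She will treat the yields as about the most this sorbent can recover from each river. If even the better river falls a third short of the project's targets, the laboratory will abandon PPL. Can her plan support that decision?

A yield one third below target must rise by 50% to meet it. The decision is therefore justified only if no simple change in loading could deliver that gain.

Filtration removes particulate metal, which is outside the dissolved pool being compared, and clean equipment and blanks address contamination. Each litre contains about 4.8 mg of organic carbon, or 0.5% of the sorbent mass, so overloading is unlikely. Slow flow and ample methanol address contact time and elution volume.

The remaining route of loss is straight through the cartridge. PPL retains material mainly by hydrophobic interaction. At pH 8, the carboxyl groups of river humic and fulvic acids are ionised, so much of this material stays in the water and carries its bound metal to waste. Acidification neutralises those groups and can increase carbon retention substantially.

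Acid also displaces metals from their ligands, and the released ions pass through. Loading at natural pH would therefore make sense for preserving the original complexes, but here only the recovered amount matters. That amount depends on the fraction of metal remaining bound multiplied by the fraction of complexes retained. Strongly bound copper can survive moderate acidification, and inert cobalt(III) complexes can survive lower pH still. For illustration, raising retention from 20% to 50% while releasing a quarter of the metal would increase yield nearly 1.9-fold, enough to reverse the decision. The actual balance is unmeasured and may differ between metals and rivers.

The plan thus compares yields at pH 8, but cannot establish the sorbent's maximum or justify abandoning it. She should load filtered splits from each river at pH 8, about 5 and 2, with matching rinses and blanks, and judge PPL on the best copper and cobalt yields obtained.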